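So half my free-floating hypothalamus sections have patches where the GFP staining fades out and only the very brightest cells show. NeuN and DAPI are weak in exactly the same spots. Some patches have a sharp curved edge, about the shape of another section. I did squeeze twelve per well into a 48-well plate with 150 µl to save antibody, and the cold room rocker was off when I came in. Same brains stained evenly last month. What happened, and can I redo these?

Your sections almost certainly stuck together. With twelve in 150 µl and no rocking, they covered one another and kept reagents out, leaving those section-shaped outlines. Weak NeuN and DAPI in the same spots point to access, and last month's even staining clears the tissue. Some may also have poked above the liquid and dried, which tends to leave shriveled areas or bright, dirty edges.

You can usually restain them, provided they haven't dried out. Try two or three first:

1. If they're mounted, soak the slides in PBS until the coverslips slide off, then ease the sections free with a soft brush. Hardset mountant may need an overnight soak. If sections won't lift, stain them on the slide in a humid chamber.
2. Separate and unfold them, then wash three times for 10 minutes in plenty of PBS.
3. Block for an hour in your usual serum with 0.3% Triton.
4. Put three or four sections per well in a 24-well plate with 400 to 500 µl of the same primaries at your usual dilution. Seal the plate and rock for 24 to 48 hours at 4°C, checking that the sections move freely.
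5. Wash, then repeat the secondaries and DAPI with the same spacing and agitation. The weak DAPI suggests that they overlapped during later steps too.

If the patches fill in and NeuN and DAPI look even, you've confirmed the cause and can do the rest. Patches that persist probably dried, so switch to a spare series.

Restained sections should be fine for anatomy, and for counts if dim cells are equally visible throughout. For intensity comparisons, use fresh sections, since these have had unequal antibody exposure. Don't count the patchy ones as they are. To save antibody next time, keep the diluted primary at 4°C with 0.02% azide and test reusing it, rather than cutting the volume.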